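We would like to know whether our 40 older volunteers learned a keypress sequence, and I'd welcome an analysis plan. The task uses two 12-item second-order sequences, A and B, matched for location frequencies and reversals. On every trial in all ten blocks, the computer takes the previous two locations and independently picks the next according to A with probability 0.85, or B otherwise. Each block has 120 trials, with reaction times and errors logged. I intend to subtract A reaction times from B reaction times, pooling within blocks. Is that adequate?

The detail that matters is that B is drawn trial by trial, with the same low probability throughout. Pooling becomes misleading when a new sequence takes over a block and repeats. People then start adjusting within two or three cycles and must readjust when the original returns, which shrinks the contrast from both sides. In your task, A remains the best prediction on every trial. There is no takeover and no return, so your pooled comparison is appropriate.

1. Remove the first two trials of each block, since a second-order prediction needs two preceding locations.
2. Label each remaining trial A or B according to the rule that generated its target. Keep correct responses for the reaction time analysis, and apply the same exclusion rules to both types.
3. Find each volunteer's median for each type in each block. You will have only about 18 B trials per block before exclusions, so decide beforehand whether to combine adjacent blocks for steadier estimates.
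4. Calculate the learning score as median B reaction time minus median A reaction time. Because the types are interleaved, general practice and fatigue should affect them about equally.
5. Plot the group's score across blocks with confidence intervals. Learning should appear as a positive gap that develops with practice.
6. For the main test, average each person's scores over a period chosen in advance, such as the last five blocks. Test the group mean against zero, and report its size in milliseconds with an interval.
7. Repeat the comparison for error rates, to check that faster A responses were not bought with lower accuracy.

If B responses are reliably slower without being more accurate, you can conclude that the group became sensitive to the more probable sequence. Whether they were aware of it is a separate question that this score does not answer.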